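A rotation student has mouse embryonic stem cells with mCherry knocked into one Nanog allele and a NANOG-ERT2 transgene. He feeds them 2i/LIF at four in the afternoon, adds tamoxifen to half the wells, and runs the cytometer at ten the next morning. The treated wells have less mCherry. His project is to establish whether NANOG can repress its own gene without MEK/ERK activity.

In 2i, phosphorylated ERK (pERK) disappears for about 4 hours after feeding but comes back from roughly 8 hours. CHIR99021 promotes this return despite PD0325901, whether or not NANOG is induced.

**Question 1. Which cultures would answer his question?**

The decisive culture is serum/LIF with 1 µM PD0325901 alone, where suppression lasts through 24 hours. His overnight cells may have had active ERK since midnight, so their response settles nothing. Alongside that culture he needs serum/LIF with no inhibitor, with 3 µM CHIR99021, and with both drugs, plus his usual 2i. All need at least two passages to adapt.

**Question 2. What should he measure?**

He should first blot pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, loading PD0325901-only and 2i samples together. Findings differ among laboratories, so this tests whether his own line rebounds. If it does, he should vary each drug with the other fixed to find doses that maintain suppression.

Next he should collect paired tamoxifen and vehicle wells at 18 hours in at least three biological replicates. Repression is 1 − (induced/uninduced), calculated from background-subtracted mCherry medians within each medium because baselines differ. He must also confirm adequate induction everywhere, since weak inducers and Nanog-low cells barely respond anyway.

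**Question 3. How should he read the outcome?**

Repression that vanishes with PD0325901 alone but remains where pERK returns indicates dependence, and this is the expected pattern. He should corroborate it without CHIR99021, using 2 µM SU5402 or deletion of Fgf4 or Fgfr2. Only repression that survives verified, continuous suppression supports independence. That residual ERK causes the response in 2i remains an inference. He can test it by retaining CHIR99021, blocking the rebound with extra PD0325901 or an ERK inhibitor, and seeing whether repression is lost.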